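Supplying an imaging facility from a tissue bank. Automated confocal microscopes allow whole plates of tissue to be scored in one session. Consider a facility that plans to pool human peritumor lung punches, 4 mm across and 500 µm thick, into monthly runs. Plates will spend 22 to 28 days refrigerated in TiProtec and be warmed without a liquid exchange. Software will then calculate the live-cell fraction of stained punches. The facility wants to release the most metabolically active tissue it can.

Fill these plates with TiProtec made without either iron chelator, deferoxamine or LK 614. In human lung punches held cold for three to four weeks and warmed in their storage solution, the chelators lower metabolic activity measured by Alamar Blue. Without them, expect about half of fresh activity at four weeks, roughly five times what the complete formulation leaves.

Automating the microscope does not make staining a safe guide. Live/dead dyes report esterase activity and membrane integrity, so punches with matching live fractions can differ severalfold in reducing activity.

Each run therefore needs a metabolic reading. Place triplicate punches in separate wells containing 445 µL warm phenol-red-free DMEM/F-12 and 5 µL Alamar Blue. Shake for 2 h at 37 °C, read fluorescence at 560/590 nm, and subtract blanks. Take the first reading after an overnight rest in culture medium.

Bank the punches at 4 °C in 500 µL of the chelator-free solution with 1% penicillin/streptomycin, leaving it unchanged. On imaging day, warm them in it for 3 h at 37 °C, repeat the assay, and release each batch with its fraction of baseline activity beside its imaging score.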